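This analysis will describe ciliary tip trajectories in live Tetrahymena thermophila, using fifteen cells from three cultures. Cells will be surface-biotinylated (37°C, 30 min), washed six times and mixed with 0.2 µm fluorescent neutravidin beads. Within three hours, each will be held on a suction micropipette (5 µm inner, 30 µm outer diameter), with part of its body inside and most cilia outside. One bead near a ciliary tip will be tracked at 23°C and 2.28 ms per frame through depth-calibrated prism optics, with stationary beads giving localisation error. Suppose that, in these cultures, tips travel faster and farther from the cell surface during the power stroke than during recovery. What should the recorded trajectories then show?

Let's begin with the pipette, since we might be recording a cell that suction has crippled. Tetrahymena is roughly 50 µm long and 20 µm wide, so a 5 µm opening grips a small part of a deformable body. Each exposed cilium is driven by its own dyneins. To lose the normal stroke, we would need membrane damage, ATP depletion or sustained calcium entry, which should show up as blebbing, arrest or prolonged reversal. Gentle holding is unlikely to do that, and watching a released cell swim away is an easy confirmation.

Next, we ask whether the bead reports the motion faithfully. At 0.2 µm, it is about as wide as the cilium, which is roughly 5 to 7 µm long. Its added drag might slow the tip somewhat, but should not erase the difference between strokes. We also collect about 440 frames per second, so a beat of roughly 20 to 40 Hz gives us 11 to 22 positions per cycle. Blur will soften the fastest segment, but excursions of micrometres should comfortably exceed localisation errors of roughly tens of nanometres.

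We should therefore see repeated, approximately closed three-dimensional loops with two distinct limbs. The power stroke will arc farther from the cell surface, with widely spaced successive positions, and the recovery stroke will return closer to the surface, with more tightly spaced positions. Measured against each cell's local surface, the trajectories should show the supposed asymmetry, with slightly smaller loops where the bead sits below the tip.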